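A volunteer steering an unfamiliar cursor starts by missing widely, always to one side. Analyse the whole session together, and those early misses drag down the estimated rate of error correction, obscuring how the person performs once settled.

Vision researchers face something similar when they probe a neuron with flickering bars. Each bar excites many overlapping inputs, whose sum conceals differences in shape that, in models, can explain a preference for one direction of motion. Both totals bury the part of interest.

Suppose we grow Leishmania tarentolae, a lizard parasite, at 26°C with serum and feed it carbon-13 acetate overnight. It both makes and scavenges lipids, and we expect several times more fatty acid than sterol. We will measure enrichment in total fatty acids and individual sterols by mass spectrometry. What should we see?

Here too, one number covers unlike material, and whatever stays unchanged mutes whatever responds. New fatty acids are the settled trials or the single input, swamped by old and borrowed molecules. Suspect a flat reading, easily mistaken for absent synthesis.

In serum-grown insect-stage Trypanosoma brucei, a relative, similar amounts of acetate enter both lipid classes, yet only home-made sterols show enrichment. The larger fatty acid pool probably dilutes its label into natural carbon-13. To check Leishmania, feed a parallel culture carbon-14 acetate, which has negligible background, for 16 hours. Separate fatty acid methyl esters from sterols by thin-layer chromatography, and count the radioactivity in each.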